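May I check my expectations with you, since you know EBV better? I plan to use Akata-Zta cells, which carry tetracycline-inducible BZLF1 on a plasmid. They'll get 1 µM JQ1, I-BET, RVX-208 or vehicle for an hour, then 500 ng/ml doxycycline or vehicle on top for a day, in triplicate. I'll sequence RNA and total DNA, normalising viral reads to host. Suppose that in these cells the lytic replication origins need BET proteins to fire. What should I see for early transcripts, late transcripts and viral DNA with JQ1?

Let's draw the cascade in order. Doxycycline supplies BZLF1, which switches on early genes, including the replication machinery. That machinery copies the genome from the lytic origins, and most late transcription depends on this replication. If we block origin firing, we cut the chain between early and late expression.

Could JQ1 instead silence our inducible construct? It does inhibit transcription, and losing BZLF1 would also remove DNA amplification and late RNA. But BET inhibition is selective, and it would have to push a strongly driven construct below the level needed to activate early genes. A modest reduction seems likelier. We also have the check built in, because failed induction would collapse early transcripts broadly, whereas an origin block would leave them induced. BZLF1 reads help too, although they can come from both plasmid and virus.

Next we should consider template number. Vehicle-treated cells amplify their genomes, so by a day they may make more early RNA simply because they have more copies. Normalising to host preserves that difference. We can therefore tolerate somewhat lower early RNA with JQ1, provided replication genes such as BALF5, BALF2 and BMRF1 remain well induced. Any JQ1 effect on the host RNA denominator shifts early and late values together, so their contrast survives.

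With doxycycline alone, then, we expect early transcripts, late transcripts and the viral-to-host DNA ratio all to rise. With JQ1 added, early transcripts should still rise strongly, replication-dependent late transcripts such as BcLF1 and BLLF1 should be markedly reduced, and viral DNA should stay near its JQ1-only baseline, or rise much less if inhibition is partial. It won't disappear, because the latent episomes remain. That pattern would place the block at DNA replication, as your hypothesis predicts, though it wouldn't alone prove that BET proteins act directly at the origins.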